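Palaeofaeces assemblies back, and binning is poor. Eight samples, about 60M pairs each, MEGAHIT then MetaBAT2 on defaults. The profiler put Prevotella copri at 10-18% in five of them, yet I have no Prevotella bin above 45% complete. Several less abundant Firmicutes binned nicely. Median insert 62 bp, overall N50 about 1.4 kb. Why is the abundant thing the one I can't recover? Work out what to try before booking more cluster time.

Most likely it's strain diversity. P. copri is a complex of related species that often coexist, and their variants break the assembly graph, which 62 bp inserts can't bridge. You probably have around 100x, so depth isn't limiting.

Using existing alignments, check the Prevotella contigs. Many intermediate-frequency transversions indicate strains, while mismatches mainly at read ends indicate damage. If plenty of sequence sits below MetaBAT2's default 2,500 bp cutoff, rebin at 1,500, and try CONCOCT at 1,000, with coverage from all eight samples.

Then test one sample, subsampled to 20-30x Prevotella, which thins out minor strains and damage errors. Trim damaged ends, and avoid co-assembly, which adds strains.

If that fails, map competitively to references from each P. copri clade for abundance and gene content.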